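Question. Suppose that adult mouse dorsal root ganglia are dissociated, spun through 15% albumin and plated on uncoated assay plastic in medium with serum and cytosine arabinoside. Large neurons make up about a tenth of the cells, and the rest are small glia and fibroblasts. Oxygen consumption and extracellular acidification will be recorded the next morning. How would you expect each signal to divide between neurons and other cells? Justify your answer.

Model answer. Myelin debris is the familiar concern with adult tissue, but the albumin spin removes most of it.

More important is that the instrument reports one sum from very unequal contributors. Each population adds its number multiplied by its output per member, so a few large members can outweigh a crowd of small ones. A prediction made from numbers alone then gives the crowd too much credit.

Here the crowd is non-neuronal, and assuming that glia are highly glycolytic raises their apparent claim on acidification further. One might therefore assign a neuronal response to glia, or purify needlessly and lose large neurons. In comparable overnight cultures from adult rats, non-neuronal cells contribute minimally to both readouts, probably because the neurons are so much bigger. I would expect both signals to be mostly neuronal in the mouse too, but the rat evidence is limited and the change of species makes this a suspicion.

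To settle it, wash sister wells repeatedly with medium shortly after plating, having piloted conditions that remove the loosely attached neurons and leave other cells stuck. Assay washed and mixed wells together the next day, then stain with NeuN and DAPI to confirm that plenty of non-neuronal cells remained. For each readout, divide the background-corrected washed rate by the mixed rate, and multiply by the ratio of non-neuronal counts, mixed over washed. If both shares are small, use the culture without purification.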